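A procedure that opens a specimen can also empty it of fragile components, while sturdier markers suggest that all is well.

When mildly heated yeast are broken and spun, a protein that forms visible clusters in the cell can be missing from the pellet, although standard granule markers are present. Its attachment probably fails during lysis.

Similarly, protease intended for the outside of a bacterium can digest internal protein if the envelope leaks. An anchored control may escape, possibly through being less accessible, so the loss is mistaken for evidence of surface exposure.

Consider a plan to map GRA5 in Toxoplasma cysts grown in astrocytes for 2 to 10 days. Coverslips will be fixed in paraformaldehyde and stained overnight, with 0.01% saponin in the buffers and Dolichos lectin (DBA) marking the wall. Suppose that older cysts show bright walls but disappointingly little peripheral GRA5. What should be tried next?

Again a robust marker is vouching for a more delicate one after a treatment that could separate them. Detergent takes the place of lysis or protease, and DBA that of the surviving control. Peripheral GRA5 may be underestimated, and stronger detergent would probably worsen matters.

In fibroblast cultures, cysts become more sensitive as they mature, and continuous 0.01% saponin strips GRA5, imitating a move into the interior. To test this in astrocytes, apply 0.01% saponin for just 10 minutes, then block, stain and wash without detergent. Extracted rims should reappear. This remedy restricts access, and in fibroblasts DBA then misses walls at days 1 to 3. Retain a continuously treated coverslip at every age for the wall, and read GRA5 from its pulsed partner.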